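Reading hastily, I'd have taken long nerve branches on an old mutant fly's flight muscles as evidence of health. But the stain outlines membrane whether or not synapses survive, and branches can lengthen as synaptic proteins disappear. A visible framework needn't contain its functional parts.

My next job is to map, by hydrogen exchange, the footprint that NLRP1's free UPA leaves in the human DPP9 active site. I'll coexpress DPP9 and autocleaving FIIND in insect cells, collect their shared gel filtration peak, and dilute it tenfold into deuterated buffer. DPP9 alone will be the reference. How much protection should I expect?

I too would be trusting an outline, which can look right while the essential piece is absent. The peak is my stained branch, and inserted UPA is my synapse. I expect little of that footprint, and could wrongly decide that UPA never enters.

Cleaved FIIND can keep its UPA tightly bound, leaving too little to form the ternary complex. It coelutes with DPP9 anyway, through weak binding that dilution undoes.

Because labs' findings conflict, I'll check first. I'll make preparations with and without separately expressed SUMO–UPA, fused directly at residue 1213, and run SEC–MALS at 0.5–1 mg/ml. A mass of 190–200 kDa means bare DPP9, so I'll start labelling only with material showing a peak near 250–265 kDa.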